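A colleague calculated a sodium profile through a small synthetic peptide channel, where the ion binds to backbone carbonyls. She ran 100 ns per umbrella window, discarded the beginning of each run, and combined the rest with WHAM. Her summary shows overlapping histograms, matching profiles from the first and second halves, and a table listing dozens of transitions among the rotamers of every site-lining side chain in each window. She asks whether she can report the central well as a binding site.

Data like these arise as the ion moves around each window's center while its surroundings fluctuate. WHAM removes the positional bias, and the result is an equilibrium profile provided those surroundings have been adequately sampled.

That condition can fail when a side chain coupled to the coordinating backbone turns over only once or twice in a run, or never. The windows then hold arbitrary rotamer proportions, and a stable state can disappear. Such a system needs separate maps with each rotamer restrained, followed by torsional profiles at fixed occupancies.

Her table shows dozens of transitions for every lining side chain in every window. The rotamers are therefore already being averaged at each ion position, and restraining them would add cost without correcting anything.

Her analysis should go ahead as it stands. She should set the zero in bulk solution and bootstrap blocks longer than the correlation time to obtain error bars. If the well lies below its flanking barriers by clearly more than that uncertainty, she can report it as a binding site.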